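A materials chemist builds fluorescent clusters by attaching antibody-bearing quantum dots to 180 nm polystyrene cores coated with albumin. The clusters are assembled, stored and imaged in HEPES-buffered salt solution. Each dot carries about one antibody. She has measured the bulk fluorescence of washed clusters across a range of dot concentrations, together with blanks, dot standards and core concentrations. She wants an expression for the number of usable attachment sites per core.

Let each core offer N sites that a dot can reach in buffer, and let a be the fraction remaining accessible in the working medium. At dot concentration c, describe their occupancy by θ = cʰ/(Kʰ + cʰ), where K gives half saturation and h is the Hill slope.

Each core then carries aNθ dots. With P cores per millilitre and a fluorescence q per unit dot concentration, the blank-corrected signal is

F = qPaNθ.

As c increases, θ approaches one, so Fmax = qPaN.

The factor a matters when particles are characterised in buffer but used in concentrated serum or plasma. It can then be around a tenth or less, probably because loosely associated proteins obstruct binding, and it must be measured in that medium. These clusters remain in buffered salt solution throughout, so a = 1 and the familiar expression follows:

N = Fmax/(qP).

She should fit her titration for Fmax, take q from the slope of same-batch standards and use the post-wash core concentration for P. The result estimates the average number of usable sites with no further correction.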